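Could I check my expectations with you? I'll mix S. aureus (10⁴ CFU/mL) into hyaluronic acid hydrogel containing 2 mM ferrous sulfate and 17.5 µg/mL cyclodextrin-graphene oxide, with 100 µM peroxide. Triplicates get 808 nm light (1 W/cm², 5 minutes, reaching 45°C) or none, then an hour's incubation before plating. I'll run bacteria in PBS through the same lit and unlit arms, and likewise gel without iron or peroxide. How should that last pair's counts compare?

Your gel without iron or peroxide still contains the graphene oxide, so it should warm to about 45 °C under the laser, whereas PBS will warm very little. The question is whether that heat alone kills appreciably. S. aureus can grow up to roughly 45–47 °C. A tenfold kill takes on the order of minutes at 60 °C and slows about tenfold for each 5–7 °C drop, which extrapolates to many hours at 45 °C. Your exposure is five minutes, partly spent warming up, so the loss should be a few percent at most. Substantial killing would need temperatures in the low to middle fifties.

Cells touching the sheets might seem likely to get hotter than the bulk reading. However, 1 W/cm² delivers only 10 nW to a square micrometre, and water conducts heat away over that distance in microseconds. Even complete absorption would raise a sheet only thousandths of a degree above its surroundings. Broader gradients across the gel could reach a few degrees, which still leaves a margin if 45 °C represents the illuminated region.

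Graphene oxide can also damage bacteria by contact or light-driven chemistry, but 17.5 µg/mL is a modest dose, particularly when coated and dispersed in gel. Contact effects would occur in both arms, and it generates reactive oxygen poorly at 808 nm. One hour in this nutrient-poor material also allows little growth to magnify any temporary heat-induced lag.

Expect the lit and unlit counts to be about equal, within ordinary plating scatter, and both near 10⁴ CFU/mL. They should resemble the PBS counts, provided you disperse the gel well before plating. That would show that heating alone contributes little killing, so extra killing in the illuminated complete gel would depend on the iron and peroxide, whether through faster chemistry or greater susceptibility of warm cells.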